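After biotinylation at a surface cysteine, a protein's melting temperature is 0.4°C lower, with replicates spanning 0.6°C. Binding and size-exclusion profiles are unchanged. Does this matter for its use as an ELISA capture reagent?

No, a 0.4°C drop doesn't matter here. It is smaller than the spread of your replicates, and even a real shift that size would be irrelevant at ELISA temperatures. With binding and size exclusion unchanged, go ahead and use it.

For the first plate:

1. Make sure free biotin reagent has been removed, since it competes for streptavidin. Preparative size exclusion or thorough desalting is enough.
2. Titrate the protein from about 0.1 to 5 µg/mL on a blocked streptavidin plate, using 100 µL per well for an hour at room temperature. Choose the lowest concentration that gives a plateau signal.
3. Dilute in PBS with 1% biotin-free BSA and 0.05% Tween 20. Avoid milk, which contains biotin.
4. Include wells without capture protein and wells without analyte. Detect with a directly conjugated antibody or a secondary, because streptavidin-HRP can bind your capture reagent.

Freeze the rest in single-use aliquots so that later plates all use the same batch.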